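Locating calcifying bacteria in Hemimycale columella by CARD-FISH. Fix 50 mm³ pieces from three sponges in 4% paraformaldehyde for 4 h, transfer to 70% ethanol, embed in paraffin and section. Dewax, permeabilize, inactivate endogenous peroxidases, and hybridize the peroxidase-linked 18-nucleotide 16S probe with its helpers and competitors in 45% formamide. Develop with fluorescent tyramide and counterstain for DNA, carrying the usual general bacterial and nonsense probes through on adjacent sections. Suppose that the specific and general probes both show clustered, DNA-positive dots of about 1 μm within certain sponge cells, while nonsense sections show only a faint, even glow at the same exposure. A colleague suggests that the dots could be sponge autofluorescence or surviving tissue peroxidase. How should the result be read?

The signal starts as ribosomal RNA inside bacteria, which paraformaldehyde fixes in place. Ethanol, embedding and dewaxing remove lipids and much of the pigment while largely retaining that RNA. The bulky peroxidase-linked probe then has to reach it, and any bacteria sealed behind mineral or poorly permeabilized could stay dark. Those losses would make you miss cells, but would not create dots. Finally, peroxidase turns tyramide into a short-lived radical that binds nearby protein, so the dye stays close to the enzyme and the unreacted remainder washes away.

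That last step is where your colleague's alternatives enter. Surviving sponge peroxidase could deposit dye in granules, and fluorescent inclusions could look like bacteria without any dye. However, neither depends on probe sequence. The adjacent nonsense sections contain the same cell types, received the same inactivation and tyramide, and were imaged at the same exposure. If either source were bright enough to explain the dots, you would see comparable dots there. You see only a faint, even glow, which shows how little these sources and nonspecific probe sticking contribute together. The DNA in each dot and its bacterial size add further support.

The specific probe could also settle on a related bacterium's RNA, which the nonsense probe would not reveal. That would require a near-matching sequence in an abundant organism that binds despite the competitors and 45% formamide. Those conditions are there to suppress such binding, and nothing you describe suggests that they failed.

I would read the result as real hybridization showing the target bacteria clustered within those sponge cells. Your nonsense control already answers the autofluorescence and peroxidase objections, so show it beside the specific and general probe images at matched exposure. The images establish where the bacteria are, while their calcifying activity rests on separate mineral evidence.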